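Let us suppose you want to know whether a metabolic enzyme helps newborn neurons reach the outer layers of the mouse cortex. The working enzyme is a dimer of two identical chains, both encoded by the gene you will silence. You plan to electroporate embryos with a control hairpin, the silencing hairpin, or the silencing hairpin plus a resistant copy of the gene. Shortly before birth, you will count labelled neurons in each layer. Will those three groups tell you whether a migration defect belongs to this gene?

Ask yourselves what the added gene needs in order to make working enzyme. When an enzyme requires two different subunits, restoring only the silenced one can leave a real defect uncorrected. That happens with ADAT3 in embryonic cortical neurons, where rescue takes ADAT2 as well. But look at our dimer. Its chains are identical, so one resistant construct supplies everything, and there is no second protein to add. Go ahead with the three groups, confirm that the construct is expressed, and take restored positioning as evidence that the defect is on-target.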